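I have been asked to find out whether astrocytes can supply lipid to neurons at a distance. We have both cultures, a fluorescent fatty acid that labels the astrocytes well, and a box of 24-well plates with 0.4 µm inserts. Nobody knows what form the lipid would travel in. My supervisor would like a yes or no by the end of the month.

Could I trust a no from those plates? The membrane separates cells, but it also sorts whatever they release. Exosomes and albumin pass, while large vesicles or droplets might not. Since the carrier is unknown, my priority is a parallel route with no membrane.

First, I will label and wash the astrocytes, save the last wash, and leave them in dye-free medium for about 24 hours.

Next, I will clear that medium at 300 × g for five minutes, retaining any floating lipid, and inspect it for stray cells. It must stay fresh and unfiltered. My usual syringe filter, a harder spin, or the freezer could remove or damage what I am looking for.

I will put about 500 µL on each well of neurons and image at 6 and 24 hours, continuing if signal is still emerging. Inserts will run alongside at the same donor-to-recipient ratio. If I add 1 or 3 µm inserts, I must check for migrating astrocytes.

Because the formats also differ in dose and timing, I will test some of the same medium after 0.4 µm filtration. With background subtracted, the fraction lost is 1 − (filtered signal / unfiltered signal).

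For controls, I will apply the saved wash to detect carryover, take confocal stacks to see whether label is inside, and filter albumin-bound probe alone to see whether it sticks to the membrane.

If both routes work, contact is unnecessary and some carriers are small. If only unfiltered medium works, contact is still unnecessary and large carriers become plausible. If neither works, I will compare direct co-culture before suggesting that contact matters.

The size explanation rests on limited, qualitative evidence, so I would isolate and image the particles before naming them.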